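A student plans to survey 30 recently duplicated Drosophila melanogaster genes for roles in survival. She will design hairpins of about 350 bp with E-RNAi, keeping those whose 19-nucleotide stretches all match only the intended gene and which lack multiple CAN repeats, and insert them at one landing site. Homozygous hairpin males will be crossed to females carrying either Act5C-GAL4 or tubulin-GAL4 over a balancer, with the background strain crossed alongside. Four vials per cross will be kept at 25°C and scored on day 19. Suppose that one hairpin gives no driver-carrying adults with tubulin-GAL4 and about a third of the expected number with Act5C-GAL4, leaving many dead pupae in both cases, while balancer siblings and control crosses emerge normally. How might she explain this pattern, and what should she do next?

My first thought is that these genes are young duplicates, so the hairpin might also silence a close paralog. That would require enough pairing to deplete a second transcript substantially. She has excluded perfect 19-nucleotide matches elsewhere, which removes the main route, and CAN repeats, which removes another. Mismatched small RNAs can still repress, but I think they are a much less likely cause than loss of the intended transcript.

Could the insertion or driver be lethal alone? Balancer siblings carry the hairpin insertion and survive, and the background crosses clear the drivers. A landing site that activates a neighbouring gene under GAL4 would affect most of her lines, so the other hairpins check that. Nor does delay explain it well, since day 19 is about nine days past normal emergence and the pupae are dead.

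I would read this as a gene needed to complete pupal development, with tubulin-GAL4, usually the stronger driver, pushing expression below the survival threshold and Act5C-GAL4 leaving enough for some escapers. Differences in tissue coverage could contribute. Next she should measure target and paralog transcripts in larvae or early pupae with both drivers, repeat with a non-overlapping hairpin, and confirm with an RNAi-resistant rescue or a copy-specific knockout.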